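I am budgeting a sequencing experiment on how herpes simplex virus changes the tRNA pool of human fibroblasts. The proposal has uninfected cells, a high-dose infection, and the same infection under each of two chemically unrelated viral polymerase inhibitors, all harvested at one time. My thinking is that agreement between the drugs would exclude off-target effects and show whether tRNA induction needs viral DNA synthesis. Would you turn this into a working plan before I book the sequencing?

Two drugs help with off-target effects, but both reduce viral RNA by limiting templates and leaving late promoters inactive. Their agreement cannot separate lost replication from lost expression. With HSV-1 in fibroblasts, at 10 PFU per cell and 12 hours, acyclovir and phosphonoacetic acid each wipe out tRNA induction. A virus without the transcriptional regulator ICP4 cannot replicate either, yet it gives roughly the full response.

1. Obtain an existing ICP4 mutant and run it at the same dose as its wild-type parent. This addition matters most, because it stops replication by a different route.
2. Collect all groups at your planned time and once more later, so that a slow response is not scored as missing.
3. Reserve DNA from each group for viral qPCR, and compare it with input to verify each block.
4. Quantify tRNA precursors apart from mature molecules. The precursors show much the larger increase.
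5. For every group, including both drugs, mix ERCC spike-ins into 500 ng of total RNA, remove ribosomal RNA and sequence. Compute total viral RNA as (viral mapped reads ÷ spike-in reads) × 1,000,000.
6. Compare the three measurements. Induction without genome amplification means that DNA synthesis is not strictly needed, even if it helps during ordinary infection.
7. If no blocked infection responds, withhold the claim of dependence. The ICP4 mutant overproduces only immediate-early transcripts and falls severalfold short of wild type in total viral RNA. Try a range of input doses aimed at the viral RNA level of an inducing infection. If the likeliest account is right and the drugs leave too little expression to trigger the response, matching that level may recover it.

Book the sequencing with room for the mutant and the later harvest, and call any response lost under the drugs "sensitive to polymerase blockade."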